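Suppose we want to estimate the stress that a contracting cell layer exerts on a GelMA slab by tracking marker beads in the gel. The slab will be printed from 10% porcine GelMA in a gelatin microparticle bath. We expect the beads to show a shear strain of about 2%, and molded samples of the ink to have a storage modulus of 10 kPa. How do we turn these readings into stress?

Most people would multiply 10 kPa by 0.02 and report 200 Pa. To see why that fails, consider what produces the strain.

Assuming a uniform, mainly elastic gel at small deformation, stress τ produces strain γ = τ/G′, where G′ belongs to the gel holding the beads. Hence τ = G′(print) × γ. Substituting the cast modulus inflates the answer by R = G′(cast)/G′(print).

GelMA printed in this kind of bath is over ten times softer than its castings and swells about twice as much, so R is large. If we assume R is 15–20 here, G′(print) is about 500–670 Pa and the stress is only about 10–13 Pa.

That factor is a first guess from cell-free slabs, and prints can soften further in culture. Measure 8 mm punches of cultured prints from about three batches, using sandpaper-faced parallel plates at 37 °C, 1% strain and 0.1 rad/s. Calculate the reported stress from the print modulus measured on the day of imaging.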